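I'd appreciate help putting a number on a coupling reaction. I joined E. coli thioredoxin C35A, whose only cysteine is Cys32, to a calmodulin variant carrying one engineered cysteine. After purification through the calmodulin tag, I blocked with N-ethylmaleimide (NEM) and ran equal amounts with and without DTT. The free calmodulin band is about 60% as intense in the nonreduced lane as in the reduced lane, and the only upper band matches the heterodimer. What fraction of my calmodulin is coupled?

About 40% is coupled, and you can use the ordinary calculation to say so.

With thioredoxin-family proteins, I first check whether a free resolving cysteine lies beside the intermolecular bond. When one does, it can apparently hide from NEM in the folded complex and break the bond during unfolding, making the gel read much too low. In thioredoxin that residue would be Cys35, and yours is already alanine. Each of your proteins has just one cysteine, and in the conjugate both are occupied by the link. The conjugate has no thiol left with which to cleave itself.

To get a final figure, proceed as follows.

1. Treat the sample with fresh 20 mM NEM for 10 minutes at room temperature, near neutral pH. This caps the exposed thiols on uncoupled molecules so that they cannot exchange with the conjugate.
2. Divide it equally. Add nonreducing SDS buffer to one half, and SDS buffer with DTT in good excess over the NEM to the other. Heat both at 95°C for 5 minutes.
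3. Load matching amounts, leaving an empty lane between them because reductant diffuses. Keep calcium or chelator the same in both, since calcium affects calmodulin's mobility.
4. Subtract background and measure the calmodulin monomer bands, using a short dilution series to confirm that staining is in the linear range.
5. Calculate 1 − (nonreduced intensity ÷ reduced intensity). Your present numbers give 1 − 0.60 = 0.40.
6. Confirm that the upper band disappears with DTT. A calmodulin homodimer would also deplete the monomer, but you see only the heterodimer.

Repeat with independently prepared samples and report the mean and spread as your estimate of the coupled fraction. You need no further mutants or special quench. If 40% is too little for your application, work on the coupling reaction or the purification.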